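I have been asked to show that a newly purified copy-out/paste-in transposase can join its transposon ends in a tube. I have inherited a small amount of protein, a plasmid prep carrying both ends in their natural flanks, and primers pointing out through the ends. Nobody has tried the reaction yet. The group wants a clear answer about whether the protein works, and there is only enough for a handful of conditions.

I will linearize the donor before it ever meets the enzyme, using a single backbone cut that leaves both ends and flanks intact. My instinct was to use the prep directly, since supercoils help several other transposases pair their ends. For this kind of enzyme, though, they can hide joining altogether, even when they speed up integration. A blank lane could make me discard good protein.

That behavior is documented for one enzyme and its cause is unknown, so equal supercoiled donor goes in a parallel tube. I will spend protein on this comparison before touching metals or temperature. After stopping the reactions, I will cut the supercoiled sample too, so that PCR treats them alike.

I also need a one-ended linear donor and a tube without protein. I will start below one micromolar and take several time points. The band should equal both primer-to-end distances plus a short spacer, and I will sequence clones before believing it. If everything is blank, I will test integration of precleaved ends into supercoiled target.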